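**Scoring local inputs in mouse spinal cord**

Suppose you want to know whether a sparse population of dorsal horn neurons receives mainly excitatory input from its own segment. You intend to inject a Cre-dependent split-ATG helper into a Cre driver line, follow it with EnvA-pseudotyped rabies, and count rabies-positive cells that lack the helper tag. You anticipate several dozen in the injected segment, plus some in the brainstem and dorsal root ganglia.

**Possible fault:** Some apparent inputs may have been labelled independently of any starter. In mouse dorsal hippocampus, CVS-N2c rabies with a small AAV2/1 helper dose labels up to about 20 cells near the injection without Cre. They lack clear tag staining, so the usual scoring rule accepts them. Nobody can assume the same number for spinal cord, but anything similar would matter among several dozen cells.

**Likely cause:** The helper is thought to leak enough TVA to let rabies in, with too little tag to detect.

**Procedure:**

1. Before the main series, inject a few Cre-negative animals with your own virus lots and doses. This is the essential step, because staining cannot pick out the false inputs.
2. Use the experimental survival time. Labelling in animals with Cre grows with time after rabies, so unequal intervals spoil the comparison.
3. Count the injected segment and each distant region separately. Medial entorhinal cortex stays clean after hippocampal injections, but that does not clear the brainstem or ganglia.
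4. Stain distant cells in experimental animals for the tag. Some AAV serotypes infect through axons and could establish starters there.
5. Find the highest local control count. Treat experimental counts at or below it as indistinguishable from background.
6. Subtract that count from both the excitatory cells and the local total. If 54 of 72 were excitatory and the highest control had 12, 75% would become 42 of 60, or 70%, and the majority would pass. Use this figure only to test the claim, as it has not been validated as a measure of connectivity.

**Resolution:** If control counts are negligible beside yours, count normally. If controls show distant labelling, control for background in those regions too. If they show substantial labelling only locally, leave distant counts unchanged and report just the local conclusions that pass step 6.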